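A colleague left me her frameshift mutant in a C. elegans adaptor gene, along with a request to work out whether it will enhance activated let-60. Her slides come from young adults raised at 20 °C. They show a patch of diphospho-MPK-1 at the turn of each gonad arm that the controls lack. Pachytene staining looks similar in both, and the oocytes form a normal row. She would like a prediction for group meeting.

A quick answer of "more phospho-ERK, so it enhances Ras" could get the sign wrong. Her description also fits rskn-1 mutants, in which activated Ras is suppressed and weak mpk-1 gets worse. That precedent is only one deletion, assessed mostly qualitatively, so I cannot promise suppression either.

What would make me expect enhancement? I would want precocious signal in early pachytene, which is thought to hurry meiosis and yield small oocytes. I will check by tagging each genotype with a different marker antibody, staining them as one pool, and imaging one slide with exposure fixed on controls. Early pachytene, midpachytene, the turn and proximal oocytes each get a score.

The real answer needs two crosses, read at 20 and 25 °C beside the parental strains. If the frameshift enlarges oocytes in both activated let-60 and weak mpk-1, the adaptor promotes output. If it shrinks them in both, the adaptor inhibits output. I will use phospho-HTP-1 as a cross-check.

At group meeting I will say that these slides do not justify predicting enhancement.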